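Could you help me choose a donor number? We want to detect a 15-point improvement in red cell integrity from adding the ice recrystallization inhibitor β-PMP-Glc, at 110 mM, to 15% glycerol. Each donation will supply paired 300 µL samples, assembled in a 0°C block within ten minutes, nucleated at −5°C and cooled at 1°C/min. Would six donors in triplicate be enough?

Any power calculation here assumes that the treatment has one effect, whatever the handling before the challenge. Yet the time and temperature at which cells encounter a protective compound can change the sign of its effect, and replication then just measures the harm more precisely.

Your cold block puts you on the harmful side. Expect the glucoside samples to finish 10–20 points below their partners, for reasons nobody has established. Glycerol alone is insensitive to this incubation, so the controls would look normal and you would confidently reject the additive.

The gain you want comes after 5–10 minutes at room temperature. Since the evidence is from one laboratory, begin with a pilot of 0, 5, 10 and 30 minutes at both temperatures, each paired with glycerol alone. Stagger the mixing so that every tube gets its assigned time. Don't stretch the compound over more donors by dropping to 55 mM, which can turn the benefit into a loss as well. Then fix the best exposure, probably 10 minutes warm, and calculate your donor number from the spread of paired differences under that condition, averaging triplicates within each donor.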